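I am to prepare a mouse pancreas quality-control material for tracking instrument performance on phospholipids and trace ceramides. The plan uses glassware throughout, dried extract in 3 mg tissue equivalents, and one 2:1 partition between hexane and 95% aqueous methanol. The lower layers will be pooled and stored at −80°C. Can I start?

Plasticiser contamination would be the first worry, but everything is glass.

What bothers me is keeping one portion and assuming everything relevant lands in it. Any entry rule can exclude a particular kind of case. Hospital mortality looks better than it is when billing rules keep emergency department deaths out of inpatient records.

My entry rule is solubility in wet methanol. Phospholipids qualify easily, but ceramides partly go into hexane. I could fill a freezer with material too weak to monitor them.

So, not yet. Relative to anhydrous methanol, ceramides as a class lose more than half their signal at 5% water, with no evident chain-length trend, but only about a quarter at 2%. That is already enough water to clear most fat while keeping phospholipids. An internal standard wouldn't restore faint peaks. I'll use 1 mL of accurately prepared 98% methanol with 2 mL of hexane, and confirm that the trace ceramides are measurable before scaling up.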